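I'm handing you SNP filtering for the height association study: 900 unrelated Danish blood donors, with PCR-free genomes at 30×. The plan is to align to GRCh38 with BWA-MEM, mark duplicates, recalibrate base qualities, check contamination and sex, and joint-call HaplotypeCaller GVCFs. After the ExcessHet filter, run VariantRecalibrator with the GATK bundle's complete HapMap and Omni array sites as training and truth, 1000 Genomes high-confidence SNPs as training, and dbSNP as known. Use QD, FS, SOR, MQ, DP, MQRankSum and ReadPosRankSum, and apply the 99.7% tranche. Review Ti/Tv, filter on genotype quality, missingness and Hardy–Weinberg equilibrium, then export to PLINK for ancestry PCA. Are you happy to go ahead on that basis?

Recalibration depends on having enough variants and trustworthy training sites, so I started there. Nine hundred genomes at 30× will supply millions of SNPs, ample for a model with seven annotations. The complete HapMap and Omni resources include sites that do not vary in Danes, but training and tranche sensitivity use sites overlapping our callset, so absent variants do not count as misses. A few false calls could coincide with array sites, but they should be greatly outnumbered by real ones.

Those resources also favour common variants in accessible sequence, so retaining 99.7% of truth sites does not mean retaining 99.7% of all real SNPs. Rare variants and difficult regions may fare worse. However, a height study of this size has very little power for rare variants, so that loss does not justify changing the tranche.

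Among the annotations, DP would be questionable for exomes, where capture makes depth vary widely. With uniformly sequenced PCR-free genomes, unusual depth is a useful sign of collapsed repeats or mismapping. MQ can have too little variance for a stable fit, but that usually shows up as a failed run or poor diagnostics, so I would not remove it in advance.

ExcessHet and Hardy–Weinberg filtering could discard real variants in a strongly structured or related sample, but unrelated Danish donors should fit their assumptions reasonably well. Modest ancestry differences are unlikely to trigger the usual stringent thresholds, so running PCA afterwards is acceptable. Your contamination check covers another source of excess heterozygosity, and the genotype quality and missingness filters handle poor individual calls at passing sites.

I am happy to go ahead as planned, and I am confident that the remaining filtering risks are small for this cohort.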